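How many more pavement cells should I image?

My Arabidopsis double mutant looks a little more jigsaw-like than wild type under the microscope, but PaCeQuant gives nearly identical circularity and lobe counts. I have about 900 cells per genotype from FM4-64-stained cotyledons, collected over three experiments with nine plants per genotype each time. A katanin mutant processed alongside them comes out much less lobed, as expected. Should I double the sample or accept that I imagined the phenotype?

Go back to the images you already have. Automated segmentation can fail preferentially on the largest, most convoluted cells. If your double mutant makes more of those, the surviving cells will resemble wild type, and doubling the sample will give you a more precise biased answer. Shared settings do not prevent this. Your katanin control has simpler cells, so it cannot establish sensitivity to increased lobing.

1. Display the detected boundaries over the originals. For each genotype, record how many complete, focused cells were skipped or fragmented, and what they look like.

2. Build an independent sample, which is the essential step. Have someone code the files and turn off the overlays. In ImageJ, put a diagonal through each image and outline every complete, focused cell it meets, however awkward. Around 60 to 100 cells across your nine plants, per genotype and experiment, is workable.

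3. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). The last two generally drop as lobing increases.

4. Plot both methods' distributions for each genotype, watching the high-area and low-circularity ends. A line hits big cells more often, so also divide your traced cells into those PaCeQuant found and those it missed, and compare them. Different values for the very same cell indicate an outlining difference.

5. Calculate mutant minus wild type with each method, counting plants as replicates. Rely on the traced measurements if the answers conflict or detection varies with shape. The automated ones suffice if nearly all cells are correctly outlined and the methods agree throughout.

6. Label automated lobe counts as applying to detected cells only. Conclude that lobing is unchanged only if the independent confidence interval excludes an effect that matters.

Support for this explanation is limited and rests on visual inspection, so your impression could still be wrong. These steps let you test it.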